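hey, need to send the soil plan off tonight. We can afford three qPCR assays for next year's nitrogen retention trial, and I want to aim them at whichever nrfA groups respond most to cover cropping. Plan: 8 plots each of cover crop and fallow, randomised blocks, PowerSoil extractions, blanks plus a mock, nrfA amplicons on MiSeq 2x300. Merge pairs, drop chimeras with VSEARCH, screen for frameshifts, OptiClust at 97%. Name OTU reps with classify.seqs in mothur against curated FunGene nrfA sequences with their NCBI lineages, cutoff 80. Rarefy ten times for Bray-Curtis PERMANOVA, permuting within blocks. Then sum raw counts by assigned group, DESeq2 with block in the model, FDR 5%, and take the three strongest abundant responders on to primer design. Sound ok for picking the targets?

The useful test is whether a responding sequence in the soil ends up in a group that one primer pair can capture. Extraction and PCR will favour some organisms, but those biases should be broadly shared between treatments, and the mock gives a partial check. Common nrfA amplicons are short enough to merge comfortably at 2x300. Chimera and frameshift screening remove artefacts, while clustering at 97% keeps close relatives together. Rarefaction discards reads only for PERMANOVA, so DESeq2 still receives the raw counts it needs.

The difficulty comes when sequences become names. The nrfA gene has moved between lineages, and some genomes carry divergent copies, so host taxonomy is an unreliable guide to sequence similarity. One gene clade can be scattered among several names, while one name can cover distant clades. Soil variants are also poorly represented among named references. The cutoff of 80 will leave many unclassified or assigned only at a high rank, and curation cannot supply missing relatives.

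Summing by those labels then changes what is being tested. A strong responder could disappear into an unclassified bin, or be cancelled by a declining OTU with the same name. Conversely, a large mixed bin could rank highly yet share no specific primer site. Neither the block term nor FDR control would reveal this, and the mock could look fine because its members are probably well represented in the references.

The responses will also be relative to the whole nrfA pool, but that is acceptable for shortlisting, since qPCR will measure copies next year.

I would send the plan with one change: define the groups by sequence. Place the OTU representatives, including unclassified ones, on an nrfA reference tree, delimit tight clades before looking at treatment effects, and sum counts within those for DESeq2, keeping taxonomy as annotation. I am fairly confident that grouping by name risks wasting an assay, although the size of that risk depends on this soil's community.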